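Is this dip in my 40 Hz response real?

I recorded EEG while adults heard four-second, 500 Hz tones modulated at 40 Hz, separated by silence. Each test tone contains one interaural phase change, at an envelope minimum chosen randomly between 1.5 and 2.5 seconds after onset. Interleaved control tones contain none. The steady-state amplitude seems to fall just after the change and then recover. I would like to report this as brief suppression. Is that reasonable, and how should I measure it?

Yes, that is the usual reading, and it fits your design.

The 40 Hz amplitude becomes hard to interpret when interaural phase switches periodically and the modulation rate is a whole multiple of the switch rate. The switching response then has a harmonic exactly in the envelope bin, which can enlarge the measured peak. In those designs, modulating near 80 Hz, where the harmonics are weak, gives a safer comparison.

Your tones each contain a single change. There is no switch rate and therefore no harmonic series. Isolated changes are known to suppress the 40 Hz response briefly, so keep your stimulus and do an ordinary time-resolved analysis.

1. Cut epochs from one second before to one second after each change. Because changes fall at envelope minima, the envelope phase will line up across trials.
2. Cut control epochs around envelope minima drawn from the same range of times.
3. Apply one artifact rule to both conditions, and retain similar numbers of trials.
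4. Average the waveforms within each listener and condition before calculating amplitude.
5. Slide a 100 ms window, which holds four modulation cycles, along each average. At each position, take the Fourier coefficient X at 40 Hz and calculate the amplitude as 2|X|/N, where N is the number of samples in the window.
6. Express amplitude relative to a baseline, such as 600 to 100 ms before the change.
7. Compare test and control tones across listeners. Since you have already seen the dip, use a paired cluster permutation test over the whole post-change period instead of picking the deepest point.
8. Report the dip's depth and recovery, along with baseline noise and rejection rates.

Remember that the sliding window smooths the time course, so the dip may appear to start slightly early. If it is reliably present in test tones relative to controls, report it as transient suppression.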